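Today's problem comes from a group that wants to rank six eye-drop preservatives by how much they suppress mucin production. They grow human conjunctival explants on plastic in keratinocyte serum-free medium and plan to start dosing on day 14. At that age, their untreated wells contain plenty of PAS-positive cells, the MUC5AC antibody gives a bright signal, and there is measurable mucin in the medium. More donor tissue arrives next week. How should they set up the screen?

Before you can suppress production, you need some production to suppress. Goblet cells arrive from the donor already loaded, and they can go on staining and releasing mucin after MUC5AC transcripts become undetectable, possibly from old stores. Under these conditions you should expect that, so a harmful preservative could look innocent.

Begin with the step you cannot make up later. On day 0, isolate some of each donor's epithelium with dispase and freeze RNA and protein. Much of the loss comes in the first week, when the message can drop a thousandfold or more. Then harvest sister outgrowths on days 7 and 14, leaving out the explants.

Next, run MUC5AC RT-qPCR. Subtract the mean Cq of stable references, such as CYC1, ATP5B, RPL13A and TOP1, from the target Cq to get ΔCq. With efficiencies near 100%, the fraction retained is 2^−(ΔCq of culture − ΔCq of day 0). Believe a negative only when the references and the day-0 target amplify.

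Now blot reduced lysates from a 3–8% Tris-acetate gel. Quantify the MUC5AC smear at about 500 kDa and above, per microgram loaded. Smaller bands can linger, as can MUC2 and MUC6, so take no comfort from those.

Measure stored and secreted mucin separately by UEA-1 lectin assay, using equal collection intervals and dividing by cell protein. Follow each amount, because their ratio can look healthy while both fall. Remember that this lectin binds other glycoproteins too.

Finally, for support, count round and elongated MUC5AC-positive cells separately, alongside the squamous markers CK13 and MUC1.

The group can start screening if transcript stays quantifiable, the smear stays clear, and these, storage and secretion hold between days 7 and 14 at useful levels relative to day 0. Evidence is limited and no cutoffs are validated, so they must set limits from sister wells and pilot donors. If the cultures fail, they need better growth conditions before ranking anything.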